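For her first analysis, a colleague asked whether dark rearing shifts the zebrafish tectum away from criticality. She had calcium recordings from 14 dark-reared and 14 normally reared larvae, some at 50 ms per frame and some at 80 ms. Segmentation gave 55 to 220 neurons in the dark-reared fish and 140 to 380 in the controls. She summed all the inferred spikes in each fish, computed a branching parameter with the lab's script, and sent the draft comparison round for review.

Feeding every neuron into multistep regression is the standard choice, but here it confounds rearing with cell yield. The estimator tolerates spikes missed at random. When a fixed set of cells is summed into slow frames, it can underestimate m, severely below roughly 100 neurons. The dark-reared fish could look less critical for that reason alone. I recommend this reanalysis.

1. Regress summed activity A(t+k) on A(t) and fit the slopes to r_k = b·m^k. Use a common lag range covering several autocorrelation times, τ = −Δt/ln(m), where Δt is the frame interval.
2. Also fit an exponential with an offset and a straight line. Reject a recording as nonstationary if the offset more than halves the squared residual, the two τ values differ by more than twice the smaller, or the line beats the plain exponential. Do not reject a clearly decaying curve just because its mean slope is not significantly positive.
3. Most importantly, refit many random neuron subsets at several sizes and plot m against count for every fish. If all the curves are flat, matching is unnecessary.
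4. Otherwise, choose one count where they level off, blind to rearing and provisionally 125 or more. Exclude fish below it and report exclusions by group. Cutting everyone to 55 will not do, since the bias also varies with the true m.
5. Average repeated draws at that count to give one value per fish. Regard it as a probable lower bound, particularly if the curves are still rising.
6. Reconcile the frame intervals by comparing τ or converting with m_ref = m^(Δt_ref/Δt).
7. Repeat the comparison at other common counts, including a lower one that readmits the excluded fish. Confirm that shuffling time brings r_k to about zero.

The thresholds derive from a single model, and matching has not itself been validated, so the draft should show the curves from step 3.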